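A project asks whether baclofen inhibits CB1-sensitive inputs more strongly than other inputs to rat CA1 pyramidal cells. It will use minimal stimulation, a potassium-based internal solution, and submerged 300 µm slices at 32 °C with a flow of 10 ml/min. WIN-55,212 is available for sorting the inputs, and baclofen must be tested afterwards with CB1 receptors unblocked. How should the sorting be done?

Model answer. The sorting agent is fat-soluble and must stop acting before the real test. Agents like this often outlast a long application, probably by collecting in tissue, but sorting doesn't require their full effect.

Taking WIN to a plateau would leave only the sensitive group depressed, so residual cannabinoid action could masquerade as a group difference in the baclofen response.

Under these conditions, WIN can be reversible if given briefly. After 5 minutes of baseline, give 1 µM for just 2 minutes. Look for an average dip to roughly 60% of control, counting failures and judging against baseline windows of equal length. Wash in plain solution for about 5 minutes, and add baclofen only once the amplitude is stably back in its baseline range. Otherwise, extend the wash or reject the recording.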